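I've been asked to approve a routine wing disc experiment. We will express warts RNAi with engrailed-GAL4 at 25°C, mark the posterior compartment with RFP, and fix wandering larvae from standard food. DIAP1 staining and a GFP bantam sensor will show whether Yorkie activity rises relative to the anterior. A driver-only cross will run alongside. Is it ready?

We would be reading a regulator through two downstream products while changing growth. That fails when the manipulation has its own way of reaching those products. TOR hyperactivation seems to have one, since it lowers DIAP1 and bantam together while Yorkie activity shows no detectable loss. TOR inhibition confuses other markers, leaving pouch Yorkie more nuclear and less phosphorylated but less productive.

So what are we manipulating? Warts is the Hippo pathway kinase that phosphorylates Yorkie directly, and for direct changes to that pathway, DIAP1 and bantam remain sound readouts. Nothing in the plan targets insulin or TOR signalling.

I'll approve it as written. We'll image both crosses with the same settings, and read stronger posterior DIAP1 with a dimmer sensor as increased Yorkie activity.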